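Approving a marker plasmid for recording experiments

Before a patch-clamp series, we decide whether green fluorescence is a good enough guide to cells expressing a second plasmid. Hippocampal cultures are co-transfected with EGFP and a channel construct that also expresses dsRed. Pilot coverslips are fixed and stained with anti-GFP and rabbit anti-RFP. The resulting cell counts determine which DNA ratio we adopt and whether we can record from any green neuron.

Red staining can come from EGFP itself, because some rabbit anti-RFP antibodies recognize both reporters. An unchecked pilot could therefore have us recording from neurons that lack the construct.

1. Transfect extra coverslips with each plasmid alone, and give them the pilot's complete staining and imaging protocol. This matters most, since neither convincing overlap nor red-only neurons can exclude the error. Evidence for it is limited to one antibody, so ours needs its own test.
2. Measure red in faint through bright EGFP-only neurons, because false signal may rise with expression.
3. If they are red, withhold anti-RFP from another control. Disappearance implicates the primary, whereas persistence suggests secondaries, bleed-through or autofluorescence.
4. Swap out a cross-reacting antibody and rerun the controls. Native dsRed on coverslips without anti-RFP also works, although it can miss weak expression.
5. Choose a cutoff that rejects EGFP-only neurons and retains dsRed-only neurons, so that both kinds of error are checked.
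6. Recount before approving a ratio, because green neurons lacking the channel construct will dilute its measured effect.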